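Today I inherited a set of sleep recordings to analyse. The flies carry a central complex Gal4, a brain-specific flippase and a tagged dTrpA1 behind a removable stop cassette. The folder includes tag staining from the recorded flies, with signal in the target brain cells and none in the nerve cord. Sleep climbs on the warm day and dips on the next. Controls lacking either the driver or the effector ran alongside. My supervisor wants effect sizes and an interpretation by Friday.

My first question is whether the climb and the dip could come from separate places. That can happen when a driver puts the channel into ventral nerve cord neurons as well as the brain, and I would then ask for a tsh-Gal80 repeat. But this channel is expressed only where the flippase removes the cassette, and staining of the channel itself shows an empty cord. Another cross would have nothing there to remove, so I can analyse what I have.

I will exclude dead flies, score inactivity of five minutes or longer as sleep, and subtract each fly's baseline from its warm-day and recovery totals. Next I will subtract each control's mean change from the experimental mean change, testing the two days separately and reporting confidence intervals. I will also inspect waking activity and look for video and arousal data to confirm that the stillness is sleep.

If both effects hold against both controls, I will write that brain activation produces extra sleep followed by a decrease, which fits homeostasis without establishing it.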